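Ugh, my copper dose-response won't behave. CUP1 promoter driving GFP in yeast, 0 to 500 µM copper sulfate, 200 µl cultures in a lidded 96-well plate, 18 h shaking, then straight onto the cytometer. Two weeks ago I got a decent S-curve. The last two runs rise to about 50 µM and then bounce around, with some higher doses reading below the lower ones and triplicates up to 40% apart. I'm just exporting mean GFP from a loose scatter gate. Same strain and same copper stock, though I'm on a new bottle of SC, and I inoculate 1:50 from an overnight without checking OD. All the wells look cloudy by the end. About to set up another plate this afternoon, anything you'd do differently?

My best bet is that copper-damaged cells are skewing your means, with variable inoculum changing the toxicity between runs.

Today, start log-phase cells at OD600 0.1 and read after 4 to 5 hours, since 18 hours lets them saturate. Concentrate doses below 100 µM, scatter the replicates, and fill edge wells with water to limit evaporation. Resuspend well, add propidium iodide, and export median GFP from live singlets. Cloudy wells can still contain many dead cells.

The new SC could also change copper availability, so check its pH and run the old batch alongside if you can.

First, though, reopen your old histograms. A dim population growing above 50 µM points to toxicity, and tighter gating may rescue those runs. Whole peaks shifting between replicates suggests evaporation or uneven growth.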